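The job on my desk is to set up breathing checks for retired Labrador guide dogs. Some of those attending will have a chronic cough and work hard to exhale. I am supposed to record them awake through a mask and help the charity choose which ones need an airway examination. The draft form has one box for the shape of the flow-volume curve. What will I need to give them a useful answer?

I need more than that box. In mostly small-breed dogs, severe bronchomalacia with expiratory effort gives a fast initial exhalation and a drawn-out tail, with no scooping or flattening. The tail shifts very little air, so it is easy to overlook on a loop. The pattern is untested in large breeds, and I will work on the assumption that a Labrador's loop could hide it too.

Looking costs me little, since it uses the same flow signal. From 5–10 steady breaths, I will take the time left in expiration once flow has fallen below 25% of peak and divide it by the full expiratory time. I will also integrate flow, draw volume descending from tidal volume to zero, and calculate 100 × area under that time curve/(tidal volume × expiratory time). A long tail raises the first number and lowers the second.

A missing tail will not clear a Labrador. I will add both numbers and the time plots to the form, and refer the coughing, straining dogs for assessment with bronchoscopy even when their loops have no scoop.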